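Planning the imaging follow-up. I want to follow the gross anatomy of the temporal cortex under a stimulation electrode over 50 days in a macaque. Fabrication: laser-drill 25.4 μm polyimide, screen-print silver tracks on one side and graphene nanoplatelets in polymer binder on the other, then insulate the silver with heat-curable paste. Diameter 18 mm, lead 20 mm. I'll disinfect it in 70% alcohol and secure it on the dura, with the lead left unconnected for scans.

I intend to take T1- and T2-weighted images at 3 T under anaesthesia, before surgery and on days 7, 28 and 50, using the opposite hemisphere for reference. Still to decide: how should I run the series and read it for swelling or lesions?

Structural MRI assumes that everything near the tissue has roughly its magnetic susceptibility and carries little induced current, so I would first ask whether your electrode could hide the cortex beneath it. Polyimide is a reasonable magnetic match, and silver and graphene are diamagnetic. Graphitic carbon is more strongly so than tissue, but printed layers are only roughly tens of micrometres thick. Any disturbance should be concentrated at the edges and would have to extend a millimetre or more, through dura and fluid, to obscure cortex. That is unlikely with so little material.

Radiofrequency shielding and heating should also be small. Graphene in binder conducts far less well than metal foil, and narrow silver tracks couple weakly unless they form sizeable closed loops. The disc and unconnected lead total about 4 cm, well below the roughly 12 to 15 cm resonant length in tissue at 3 T. Insulate the free end, use nonmetallic fixings, and include the assembly in your usual phantom safety check.

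The opposite hemisphere has had no surgery, so an early asymmetry could reflect the operation as well as the electrode. This limits what you can say about cause, but does not prevent you from seeing swelling.

Run the series as planned, and expect the underlying cortex to be readable. Keep the coil, head position, anaesthesia and ventilation consistent, using roughly 0.5 mm isotropic T1 images and thin coronal T2 turbo spin-echo slices. Register each scan to the preoperative one and compare changes between sides. Read increased T2 signal with reduced T1 signal, cortical thickening or narrowed sulci as oedema, distinguishing it from fluid outside the brain. Mild day 7 changes that resolve by day 28 are probably postoperative, whereas persistent or growing signal changes, cavitation or thinning suggest injury. Normal images would support the absence of gross damage, though not of microscopic gliosis.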